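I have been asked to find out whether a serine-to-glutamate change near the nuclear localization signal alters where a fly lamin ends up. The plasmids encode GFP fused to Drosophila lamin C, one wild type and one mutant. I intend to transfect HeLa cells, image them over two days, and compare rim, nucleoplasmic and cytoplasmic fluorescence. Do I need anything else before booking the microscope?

Compare the two existing constructs at similar expression, counting cytoplasmic signal as well as rims. Extra cloning would matter if this lamin ended in a CaaX farnesylation motif. In human cells, that motif hides much of the localization defect of a fly B-type lamin phosphomimetic, which is why I would test such proteins with the motif both working and disabled. But fly lamin C has no CaaX motif. There is nothing to disable and no farnesyl anchor to compensate. I will book the microscope and use the two plasmids as they are.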